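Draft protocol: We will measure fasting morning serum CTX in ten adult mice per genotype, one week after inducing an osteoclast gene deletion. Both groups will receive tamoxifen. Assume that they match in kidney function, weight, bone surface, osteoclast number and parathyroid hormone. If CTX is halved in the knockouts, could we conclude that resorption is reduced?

Comments: Tamoxifen's own effects on bone will occur to most readers, but both groups receive it. The design also infers activity from a body-wide score, which flatters any group with more of some other contributing trait. Motion-sensing cages, for instance, overstate sleep in sedated mice, probably because mere stillness counts.

For CTX, the probable culprit is extra bone bearing extra osteoclasts, perhaps helped by high parathyroid hormone. Osteopetrotic mice can read about 2.5 times normal with nearly inactive cells, and so require direct resorption assays. Your groups match on all three quantities, leaving that distortion nothing to act through. The ordinary interpretation holds.

1. Collect and assay the sera as drafted.
2. Calculate the knockout/control ratio and its confidence interval.
3. Report a clear fall as reduced resorption.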